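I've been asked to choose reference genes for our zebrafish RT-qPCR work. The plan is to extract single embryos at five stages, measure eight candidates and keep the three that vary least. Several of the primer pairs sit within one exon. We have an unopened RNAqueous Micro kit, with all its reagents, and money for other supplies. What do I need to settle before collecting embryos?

Most people would use the kit on the shelf, run its DNase step and call the RNA clean. But single-embryo RNAqueous RNA still contains genomic DNA after that step, and my single-exon primers would count it as transcript.

I'll order RNeasy Plus Micro, whose gDNA Eliminator column alone leaves hardly any, and accept slightly less intact mRNA. If I end up using RNAqueous, I'll follow its DNase with Heat&Run: 1 µL HL-dsDNase and 2 µL 10× buffer per 20 µL RNA, 10 minutes at 37 °C, then 5 at 58 °C. That removes most of the DNA, though some survives.

Either way, I'll run qPCR on 2 ng of RNA without reverse transcription, for elfa and the repeat loopern4, whose many copies reveal traces that elfa misses. I need water alongside, and a genomic DNA control that amplifies in both assays.

An elfa signal or a strong repeat means digesting and retesting, then changing kits if it persists. A weak repeat alone makes further digestion optional. If neither exceeds water, I'll start ranking candidates.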